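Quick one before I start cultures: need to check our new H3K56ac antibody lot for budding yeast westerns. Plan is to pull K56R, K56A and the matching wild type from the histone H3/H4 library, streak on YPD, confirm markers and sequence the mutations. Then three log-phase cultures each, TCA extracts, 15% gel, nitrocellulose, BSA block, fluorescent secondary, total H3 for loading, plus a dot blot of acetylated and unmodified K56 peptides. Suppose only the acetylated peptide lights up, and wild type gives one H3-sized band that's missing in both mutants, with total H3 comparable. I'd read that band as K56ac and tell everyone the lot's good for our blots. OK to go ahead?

The main question is whether anything other than K56 acetylation could produce this pattern. Cross-reaction with another acetylated H3 lysine, such as K9, is the obvious candidate, since the band would be the same size. That is a serious concern in mammalian cells, where K56ac is scarce, but cycling budding yeast acetylates K56 on most newly made H3. The mutants also retain the other lysines, so appreciable cross-reaction should leave a band in their lanes.

Replacing K56 could instead destroy an epitope that the antibody recognises regardless of acetylation. The mutants alone cannot exclude this, but such an antibody should also bind the unmodified peptide. The two tests therefore cover each other's main weakness, and an rtt109 deletion would add little for a routine lot check.

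Yeast normally has two H3 genes, and a remaining wild-type copy could confuse the comparison. However, that would preserve signal in the mutants, so it cannot explain a missing band. Poor extraction or degradation is also unlikely to explain the loss when total H3 is comparable, and TCA rapidly inactivates proteases and deacetylases. Although the mutants may have altered cell-cycle profiles, growing cultures still pass through S phase, making complete loss of some other replication-linked mark implausible.

Go ahead as planned. If the results are as described, the band is very likely K56ac, and there is little risk in telling colleagues that the lot is suitable for budding yeast westerns under these conditions.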